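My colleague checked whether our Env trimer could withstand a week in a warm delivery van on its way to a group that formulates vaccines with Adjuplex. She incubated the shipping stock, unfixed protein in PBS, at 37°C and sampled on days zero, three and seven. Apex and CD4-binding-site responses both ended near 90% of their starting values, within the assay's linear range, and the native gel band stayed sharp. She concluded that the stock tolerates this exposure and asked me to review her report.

Her conclusion is sound. The circumstance that would make me question such widely spaced sampling is unfixed trimer sitting in carbomer-lecithin at body temperature. There, binding at both sites can be gone within three days, however well the protein resists melting, and readings within the first few hours are needed to follow the loss.

Her tubes contained only protein and PBS, as the shipping vials will. No adjuvant touches the trimer during the exposure she set out to model, so that cause of rapid decay is absent. A loss of roughly a tenth over a week is ordinary for a stable trimer in saline.

The usual analysis therefore applies. For each antibody, divide the day-seven response by the untreated day-zero response and multiply by 100. She has done this, and the sharp gel band independently supports her reading that the protein remains trimeric. There is no reason to add hourly samples or cross-link the stock. I would approve the report as a statement about a week at 37°C in shipping buffer.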